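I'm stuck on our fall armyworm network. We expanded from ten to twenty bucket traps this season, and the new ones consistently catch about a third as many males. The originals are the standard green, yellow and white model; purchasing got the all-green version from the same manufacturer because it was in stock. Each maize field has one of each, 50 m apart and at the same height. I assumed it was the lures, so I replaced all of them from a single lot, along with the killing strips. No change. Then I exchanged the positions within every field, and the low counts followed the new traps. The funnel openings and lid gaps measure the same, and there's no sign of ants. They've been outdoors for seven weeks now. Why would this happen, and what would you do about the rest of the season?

The likeliest cause is the color itself. All-green bucket traps are known to catch fewer fall armyworm males than the green, yellow and white model, often by a margin like yours. Although they fly at night, the moths use visual cues on their final approach. Brightness probably matters more than hue, so white and yellow stand out against the maize while green blends in. Your swaps have already ruled out lures, strips and position.

I'd order ten tricolor traps and, until they arrive, base decisions on the original in each field. Report the green counts separately, since pooling them drags your averages down by about a third, and thresholds developed with tricolor traps won't apply to them.

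If you can't get replacements, fit spare yellow funnels and white buckets, or paint the outsides to match and air them until the smell has gone. Convert five first and leave five green for two or three weeks. If the gap closes, convert the rest. If it doesn't, put a few live moths in each model overnight, without strips, to check for escapes.

Your seven weeks of paired counts are still useful. Calculate the ratio between models and, if it holds across fields and weeks, use it to rescale the green counts, flagged as estimates. Don't correct very low counts, because a zero in a green trap can hide an early flight. Record each changeover date, and expect more bees in the brighter traps.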